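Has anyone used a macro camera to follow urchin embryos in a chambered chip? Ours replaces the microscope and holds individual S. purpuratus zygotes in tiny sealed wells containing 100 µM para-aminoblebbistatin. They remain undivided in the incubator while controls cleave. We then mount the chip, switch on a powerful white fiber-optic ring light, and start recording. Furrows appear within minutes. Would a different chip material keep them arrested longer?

Test the ring light before replacing the chip. Even this supposedly photostable inhibitor can lose its hold after 5–7 minutes of intense white illumination, with no fluid exchange, and embryos may finish dividing.

Load two chips. Illuminate one, keep the other under foil at the same temperature, and then photograph both briefly in dim light. Monitor heating, since it may contribute. Furrowing only in the lit chip implicates the lamp. For recording, use short, dim exposures with darkness between frames, and check those against a covered chip, because no safe threshold is established.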